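A retinal geneticist naturally assumes that a photoreceptor driver deletes genes only in photoreceptors. The mouse 12-kb Crx-Cre line also acts in pigment epithelium and brain, which probably explains the disordered retinas and stunting when an essential gene is removed.

Plankton ecologists place similar trust in primers for the diatom *Pseudo-nitzschia*, yet in Arctic water these also detect another genus and inflate species counts. Either way, the intended target gets credit for whatever else the tool picks up.

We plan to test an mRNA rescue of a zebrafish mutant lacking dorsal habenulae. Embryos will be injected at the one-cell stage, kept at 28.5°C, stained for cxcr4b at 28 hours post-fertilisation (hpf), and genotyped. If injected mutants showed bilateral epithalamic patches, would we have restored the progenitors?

Success here rests on a lone marker, so any bystander expressing it could fake a recovery. The probe, like the driver and primers, has a second catch: pineal projection neurons. These supply most bilateral staining at 28 hpf and can persist without habenular progenitors, so a useless injection could appear to work. Normal habenular expression has barely begun, in a few left-sided cells at most. Judge rescue this way instead.

1. Raise injected mutants, uninjected mutants and siblings to about 36 hpf.
2. Using a nuclear stain and confocal sections, score habenular cxcr4b separately from the pineal.
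3. Require signal in essentially all normal siblings, and recovery relative to uninjected mutants.
4. Confirm with habenular brn3a at 48 hpf.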